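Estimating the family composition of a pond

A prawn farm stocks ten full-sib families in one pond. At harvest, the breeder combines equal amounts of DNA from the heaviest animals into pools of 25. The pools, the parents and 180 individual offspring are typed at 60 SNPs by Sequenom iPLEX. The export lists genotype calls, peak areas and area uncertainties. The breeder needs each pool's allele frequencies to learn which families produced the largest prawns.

First subtract each peak's uncertainty from its area, giving x for allele A and y for B. Absent alleles often receive small areas, so raw ratios scatter homozygotes inward. Subtraction can tighten them markedly while barely moving heterozygotes. Evidence is limited, so plot both versions.

Discard assays with x + y below about 3, zero remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians. Convert each pool's p by interpolating between that SNP's AA, AB and BB means, assigned frequencies 0, 0.5 and 1, clamping beyond them. Correcting only heterozygote imbalance fails when homozygotes sit far from 0 and 1.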